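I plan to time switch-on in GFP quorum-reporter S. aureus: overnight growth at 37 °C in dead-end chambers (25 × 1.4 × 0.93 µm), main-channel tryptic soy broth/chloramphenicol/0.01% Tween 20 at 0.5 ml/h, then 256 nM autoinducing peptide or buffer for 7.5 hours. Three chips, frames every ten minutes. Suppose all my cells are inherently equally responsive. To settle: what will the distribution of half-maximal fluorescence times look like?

The spread depends first on whether every cell sees the peptide at the same time. Nothing flows through a dead-end chamber, so cells at the back could in principle be supplied late and look less responsive. The peptide is about 1 kDa, with a diffusion coefficient of roughly 300 µm²/s, so it covers 25 µm in about a second. Even if packed cells slowed it a hundredfold, it would arrive within a couple of minutes, well inside one frame. Receptor binding could briefly soak up some peptide, but each chamber holds only a few dozen cells and the main channel continually restores 256 nM at the opening.

Nutrients have the same short path. Glucose and amino acids are present at around millimolar levels or above and exchange within seconds, so this small column of cells should barely deplete rich broth. Depth is therefore unlikely to shift switch-on by anything I could resolve.

The slow steps happen inside the cells. Signalling, positive feedback through agr, and GFP synthesis, maturation and accumulation take tens of minutes to hours. Equally responsive cells share that delay. Random variation in expression, cell-cycle stage and measurement will add some scatter, and the imaging will group the times into ten-minute steps. Buffer controls should stay mostly dim, because the cells' own peptide escapes as quickly as added peptide enters, so they will have no meaningful half-maximal time.

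I expect the induced cells to give a single, fairly narrow peak of half-maximal times after a common lag, perhaps a few frames wide. Cells at the back and at the opening should switch on essentially together on all three chips.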